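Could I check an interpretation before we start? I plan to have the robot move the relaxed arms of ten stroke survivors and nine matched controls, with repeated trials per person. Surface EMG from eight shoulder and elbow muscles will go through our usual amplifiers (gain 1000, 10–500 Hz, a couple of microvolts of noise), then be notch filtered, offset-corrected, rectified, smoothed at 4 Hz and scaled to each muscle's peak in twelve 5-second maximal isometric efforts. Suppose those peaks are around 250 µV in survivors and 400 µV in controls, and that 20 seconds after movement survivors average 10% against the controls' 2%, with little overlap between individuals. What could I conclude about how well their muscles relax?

On its face, that says the survivors' muscles stay active well after the movement ends. My one hesitation is the scaling, since dividing by a weak maximum can make background noise look like activity. That would need maxima close to the noise floor, though. Roughly 2 µV is only 0.8% of 250 µV and 0.5% of 400 µV, which explains about 0.3 points of an 8-point gap. Converting back, survivors sit at about 25 µV and controls at 8 µV, so the difference survives without normalisation too. You could conclude that these survivors relax less completely, with substantial involuntary activity still present 20 seconds after passive movement.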